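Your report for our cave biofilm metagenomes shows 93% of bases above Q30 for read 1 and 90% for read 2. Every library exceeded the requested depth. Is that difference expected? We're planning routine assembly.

Yes, that difference is expected, and both figures are good. Read 2 usually scores a few points lower on Illumina instruments because it is sequenced later in the run, after the template has been resynthesised. With every library above the requested depth, you can go ahead with assembly.

A light pass through fastp is enough. Enable paired-end adapter detection, trim the ends at about Q20, and discard reads shorter than 50 bases. Keep poly-G trimming on for NovaSeq or NextSeq data. Use the same settings for both reads, since harsher trimming mostly costs you coverage of the rarer organisms.

I'd assemble each sample with metaSPAdes at its defaults, or use MEGAHIT if memory is tight or you want to co-assemble replicates. If you plan to bin genomes, map the related samples separately against each assembly, because their coverage differences help to separate the organisms.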